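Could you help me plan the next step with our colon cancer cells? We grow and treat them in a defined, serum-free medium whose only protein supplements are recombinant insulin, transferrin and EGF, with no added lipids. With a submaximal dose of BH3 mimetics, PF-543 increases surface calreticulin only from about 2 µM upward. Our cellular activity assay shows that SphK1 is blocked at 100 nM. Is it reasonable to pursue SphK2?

Ordering a repeat in delipidated serum would waste your time. That step matters when serum supplies sphingosine-1-phosphate, which may hide the effect of inhibiting SphK1. Your medium supplies none, so read the curve as usual.

SphK1 inhibition alone appears insufficient, and your effective dose falls where PF-543 engages SphK2. Go ahead and knock down SphK2, then measure stimulated calreticulin with and without 100 nM PF-543. Enhancement from knockdown alone points to SphK2, while needing both suggests dual inhibition. If neither works despite good knockdown, investigate off-target activity.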